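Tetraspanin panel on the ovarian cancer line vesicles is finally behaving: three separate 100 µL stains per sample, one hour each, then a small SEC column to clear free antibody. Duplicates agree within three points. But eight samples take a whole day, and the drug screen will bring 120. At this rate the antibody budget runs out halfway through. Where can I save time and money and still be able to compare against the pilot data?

I'd move to plates and shrink the stains to 20 to 25 µL, but validate each marker first. CD63 positivity can fall severalfold when the same number of vesicles is stained in less volume, and doubling antibody concentration may not rescue it. CD9 and CD81 seem more tolerant, though this may vary with clone and cell line. Keep the clones, fluorophores, concentrations and one-hour incubation. Each stain you shrink uses at least fourfold less antibody.

1. Scale vesicles and antibody down together, using master mixes and sealed low-binding plates. Match particle input across wells, or a drug that changes vesicle release could appear to change CD63. Check that you still collect enough events after cleanup.

2. Try replacing the columns with a 1:100 or greater dilution just before reading, since cleanup is probably your bottleneck. If free antibody raises the background or hides dim positives, use 96-well SEC plates or run columns in parallel racks.

3. Drop routine duplicates, given your agreement. Repeat every tenth sample and any hits, and keep biological replicates.

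4. Combine the three antibodies only if they already carry different fluorophores. This cuts tubes by two thirds but saves no antibody, and spillover or steric hindrance can shift the results.

Before committing, run six to eight pilot samples spanning low to high staining by both methods. Compare percent positive for each marker, since intensity can stay flat while it falls. Agreement within about three points, with no consistent bias, supports direct comparison. If a marker drops, try fewer vesicles or keep that stain at 100 µL. If a small offset remains, compare each dataset with its own vehicle controls and confirm hits by the original protocol.

Put a frozen reference aliquot, vehicle and antibody-only wells on every plate, and reserve one antibody lot. Include drug-only medium too, because some compounds fluoresce or precipitate.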